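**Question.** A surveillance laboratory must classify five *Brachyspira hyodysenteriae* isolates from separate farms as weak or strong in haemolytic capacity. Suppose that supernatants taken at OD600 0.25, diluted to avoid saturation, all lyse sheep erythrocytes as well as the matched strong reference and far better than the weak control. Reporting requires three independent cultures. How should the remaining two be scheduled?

**Model answer.** Several strains are being compared at one stage of growth, which risks underrating any that perform best at another. In this species, isolates that look weak at 0.25 can reach full activity at about 0.55, so a weak call needs a denser harvest.

That error requires a low early reading, and all five already equal the strong reference. Their activity may well change with density, but a later reading cannot take away a capacity already shown.

Grow two further independent cultures of each isolate and harvest at 0.25, within about 0.05, with the same controls. No later harvest is needed. If the replicates agree, report all five as strong.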